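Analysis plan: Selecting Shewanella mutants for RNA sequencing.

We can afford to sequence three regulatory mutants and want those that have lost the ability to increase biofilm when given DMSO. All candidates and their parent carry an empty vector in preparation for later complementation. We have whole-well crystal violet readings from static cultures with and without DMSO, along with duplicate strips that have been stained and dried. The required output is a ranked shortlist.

We will rank candidates by loss of the bottom response. DMSO can act mainly there, and a vector-thickened ring at the liquid surface can flatten totals, making responsive mutants look worth sequencing.

Before adding solvent, we will photograph the spare strips from beneath and sideways, scoring rings separately. For each strain, we will divide background-corrected bottom staining with DMSO by that without it, then compare this ratio with the parent's. Shortlisted mutants will proceed only if the defect persists when both mutant and parent are retested without plasmid.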